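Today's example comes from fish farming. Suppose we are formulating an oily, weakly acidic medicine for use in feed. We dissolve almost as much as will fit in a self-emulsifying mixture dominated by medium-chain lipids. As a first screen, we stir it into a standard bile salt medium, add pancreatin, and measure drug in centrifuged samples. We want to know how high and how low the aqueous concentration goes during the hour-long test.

You might picture the oil keeping the drug locked away until lipase frees it. But think about what the centrifuge does. Tiny droplets stay up, carrying their drug with them, so the reading can be highest before any digestion occurs. Take your top sample just before you add enzyme.

Now comes the part people miss. Within minutes, much of the drug can settle out as a heavy oil and some solid. Later, part of it comes back. If you wait for the end, you may never see that it left. So take your bottom sample at about 5 minutes, and block the lipase straight away.

Spin the two alike, and avoid the oil lying on the pellet. Divide each supernatant concentration by the unspun concentration, allowing for dilution, and multiply by 100. Expect the first to be near 100% and the second well under it.

We know this pattern from just one acid and its salts. For our fish medicine, check it by sampling during dispersion and at 5, 10, 15, 30 and 60 minutes.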